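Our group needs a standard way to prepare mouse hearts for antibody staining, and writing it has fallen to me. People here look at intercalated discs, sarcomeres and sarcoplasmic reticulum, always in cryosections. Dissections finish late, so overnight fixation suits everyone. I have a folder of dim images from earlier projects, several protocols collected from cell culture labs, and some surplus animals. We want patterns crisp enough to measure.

The choice that matters most is what goes into the fixative. Overnight paraformaldehyde (PFA) tends to mask cardiac epitopes, and glyoxal can do much better. However, cell culture glyoxal recipes include acetic acid, and in heart as little as 0.8% can reduce N-cadherin signal-to-noise severalfold. The 9% glyoxal/8% acetic acid brain formula also shrinks myofibers. Our default will be glyoxal and PBS only.

1. I will calculate stock volume as final volume × 3 ÷ stock percentage. For 80 mL, that means 6 mL of 40% glyoxal and 74 mL of PBS, without acid or ethanol.
2. I will log the pH and keep the bottle dark at 4°C for no more than a month.
3. I will perfuse PBS through the left ventricle, switch to fixative, and immerse the heart overnight at 4°C.
4. After washing, I will use 15% sucrose for one night and 30% for another, then freeze and section.
5. Sections will get one hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20 before blocking and antibodies.
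6. For each new target, I will try acid and ethanol as separate additions, alongside 15-minute and overnight PFA. Overnight PFA alone is too easy to beat. If acidified glyoxal only matches it, both may be poor, and I must look at the acid-free sample before deciding.
7. I will score contrast by dividing peaks by valleys along intensity profiles. In thick sections, I will also plot signal against depth.
8. I will confirm that connexin-43 lies beside N-cadherin, treat myosin or phospholamban outlining the cell membrane as suspect, and inspect eosin sections for widened gaps.

The supporting evidence is thin, so these checks belong in the protocol. It is unclear whether low pH or acetate does the harm, and pH-adjusted recipes may behave differently. I should also warn people that periostin and VE-cadherin may not improve.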